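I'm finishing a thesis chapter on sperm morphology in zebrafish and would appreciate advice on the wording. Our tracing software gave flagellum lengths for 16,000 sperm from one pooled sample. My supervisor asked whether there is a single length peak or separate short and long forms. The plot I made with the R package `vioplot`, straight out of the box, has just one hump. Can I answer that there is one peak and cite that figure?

Not from that figure alone. At its defaults, `vioplot` can draw one hump over two equally common forms whose means differ by around two and a half within-form standard deviations. It probably smooths away the trough, and a large count does not prevent this.

Start by passing the unrounded lengths to `diptest::dip.test`. Take a low p-value as evidence against a single peak, even though the hump looks convincing.

Then make a new figure with `DataVisualizations::MDplot` and cross-check it with ggplot2's `geom_violin`, which smooths differently from your package. Ignore faint wiggles. Add a Gaussian using the median and IQR/1.349, and treat a flat top as a hint of mixing.

Because my figure for the gap is only a guide from ideal, equal groups, check your own sensitivity. Simulate 16,000 lengths with one form, then two forms 2 to 3 standard deviations apart, and run the test about 100 times for each case.

Should everything come back negative, tell your supervisor there is "no evidence of multimodality", with the functions and detectable separation. Two closely overlapping forms could still share one peak.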